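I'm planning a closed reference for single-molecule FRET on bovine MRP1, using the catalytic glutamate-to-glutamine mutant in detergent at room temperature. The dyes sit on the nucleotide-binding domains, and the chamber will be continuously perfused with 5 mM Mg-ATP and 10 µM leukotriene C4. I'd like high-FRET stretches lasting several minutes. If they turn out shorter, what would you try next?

Most people would blame ATP depletion, but your perfusion takes care of that. I would look instead at your reliance on stopping a single reaction. When two processes give the same visible result, stopping either can seem to do nothing. Annexin A2 on endothelial cells in serum is clipped by two proteases into nearly equal fragments, so inhibiting just one leaves much the same band on a blot.

A fall in FRET is as ambiguous as that band. Wild type opens after hydrolysing ATP, but the mutant opens by undoing its closure. You could easily decide that your mutant still hydrolyses briskly, or that hydrolysis has nothing to do with normal opening.

In MRP1 under your conditions, the two happen to take similar times, so expect about 30 seconds closed for either protein. The same substitution gives TmrAB a closed half-life of 24 minutes, but a closed structure can't promise that, since it shows only which state is common.

Next, try wild type with 1 mM orthovanadate, alongside the mutant and untrapped wild type. Vanadate needs hydrolysis, so don't count on it rescuing the mutant. Preincubate until the high-FRET fraction levels off, then record at low power with 300 ms frames. Measure both the closed fraction and the dwell time, corrected for bleaching. Some transporters remain largely open in vanadate, and although it raises MRP1's closed fraction, adopt it only if the dwells reach the minutes you need.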